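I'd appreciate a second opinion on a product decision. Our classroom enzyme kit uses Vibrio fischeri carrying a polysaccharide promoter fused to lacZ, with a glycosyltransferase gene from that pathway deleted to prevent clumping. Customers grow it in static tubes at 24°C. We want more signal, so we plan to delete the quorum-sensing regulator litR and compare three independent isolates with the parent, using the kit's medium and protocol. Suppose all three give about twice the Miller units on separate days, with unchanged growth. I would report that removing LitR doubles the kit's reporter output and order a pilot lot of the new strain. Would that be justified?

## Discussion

The main thing to settle is whether twice the Miller units would mean twice the colour for a customer. Miller units divide activity by optical density, so the number can rise if cells drop out of the density reading. LitR influences biofilm behaviour, and in a static tube cells could collect in a surface film or clumps and be sampled unevenly. But your strain already lacks a glycosyltransferase needed for that clumping, and growth is unchanged. With comparable density readings, the doubling has to come essentially from faster colour production in the sampled culture.

Could the glycosyltransferase deletion itself alter how the promoter responds to LitR? It might, and that would matter if you were describing regulation in wild-type V. fischeri. Your claim concerns the kit strain, however, and both sides of the comparison carry that deletion. Likewise, quorum-sensing effects can depend on medium, aeration and temperature, but you are testing with the medium and protocol customers will use, so there is no change of conditions in which to lose the gain.

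Further along, the cells have to be assayed. If losing LitR made them easier to permeabilize, some of the increase might not reflect transcription, yet students following the same procedure would still get the stronger signal. An accidental second mutation is an unlikely explanation when three independent isolates agree, and repetition on separate days makes a lucky batch unlikely too.

So yes, if the results come out as you describe, I'd be confident in reporting that deleting litR approximately doubles reporter output under the kit's conditions. Go ahead and order the pilot lot.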